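A measurement that cannot resolve a group assigns the whole group's properties to one member. At overactive fly nerve-muscle junctions, spontaneous electrical signals are commonly read as responses to single vesicles of transmitter. Several vesicles probably discharge together, however, so the strength of one is overestimated.

**Worked case.**

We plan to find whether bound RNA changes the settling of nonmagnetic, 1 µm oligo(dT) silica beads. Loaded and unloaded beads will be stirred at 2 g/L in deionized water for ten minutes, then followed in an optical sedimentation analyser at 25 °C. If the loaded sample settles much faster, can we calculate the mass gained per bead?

The calculation treats each falling object as a lone unit, and would exaggerate its mass if several fell together. Beads correspond to vesicles, and settling speed to signal strength, though here any grouping would be adhesion. Clumping could be mistaken for an enormous RNA load.

There are grounds for suspicion. RNA-loaded magnetic oligo(dT) beads of this size agglomerate to 3–6 µm within minutes in stirred water, probably through RNA interactions. Contrary to simple electrostatics, they stay near 1.1 µm in Tris with 0.5 M LiCl and 1% SDS.

Silica beads may differ, so check before calculating. Sonicate both samples in each liquid, starting with one minute at about 50 kW/m³, and examine them microscopically at once and every five minutes. Compare settling only where both remain single, allowing for that liquid's density and viscosity, and for drag from the RNA coat, which can outweigh its tiny added mass.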